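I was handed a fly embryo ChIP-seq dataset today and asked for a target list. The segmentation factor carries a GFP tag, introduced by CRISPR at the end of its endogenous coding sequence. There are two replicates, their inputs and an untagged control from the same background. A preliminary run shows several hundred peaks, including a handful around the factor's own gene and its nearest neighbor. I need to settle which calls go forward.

I should use the standard controls and keep every peak that passes, including those around the factor's gene. I would treat that neighborhood differently if the tag came on an added BAC or fosmid. Extra copies missing from the control could then inflate background throughout the cloned interval, and I would withhold its peaks pending independent evidence. Here the tag sits in the native gene, so both stocks have the same dosage and there is no interval to exclude. I'll check replicate agreement, find the motif and assign targets as usual.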